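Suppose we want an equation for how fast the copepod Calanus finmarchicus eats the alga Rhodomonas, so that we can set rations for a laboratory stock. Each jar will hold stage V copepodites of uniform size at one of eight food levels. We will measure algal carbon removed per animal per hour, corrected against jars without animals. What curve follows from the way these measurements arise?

If feeding stops below a concentration T, the usable part of food F is X = max(F − T, 0). Handling time limits intake, giving I = Imax·X/(X + k), with maximum Imax and half-saturation constant k.

Applying one T across many grazer sizes adds an assumption. It leaves diatoms scarcest in a California Current model, where T = 0.012·V^0.27 mmol C/m³ (grazer volume V in µm³) makes them dominant inshore.

These jars contain one body size, so V is constant, and therefore so is T. Fit Imax, k and one threshold as usual.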